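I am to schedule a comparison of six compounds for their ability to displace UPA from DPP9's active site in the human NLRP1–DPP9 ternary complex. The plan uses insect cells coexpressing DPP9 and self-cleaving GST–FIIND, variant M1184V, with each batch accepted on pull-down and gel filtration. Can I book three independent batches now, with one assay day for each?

The obvious worry is FIIND oligomers, but M1184V stays almost entirely monomeric.

What bothers me more is that my acceptance tests measure association, while my experiment needs a particular finished assembly. Whenever a later step can fail without disturbing the earlier sign, success gets overcounted. Plant chromosomes can look repaired in the first meiotic division and fall into pieces in the second, probably because sister chromatids had been holding the fragments in place.

My coeluting peak could be equally flattering. If no UPA ever reaches the active site, there is nothing to displace, and I could call six good compounds inactive. Three batches would only repeat that error.

And where would the spare UPA come from? Human FIIND can remain tightly assembled after cutting itself, releasing too little. It still binds DPP9 well enough to pass both my tests, then dissociates during SEC–MALS. Other labs get mixed results, so I need to see what happens here.

I'll book a pilot first, with and without a third virus encoding SUMO fused directly to UPA at residue 1213. Both preparations will go through SEC–MALS at 0.5–1 mg/ml. A mass of 190–200 kDa means DPP9 dimer alone. I'll schedule the replicates once I have a leading peak near 250–265 kDa, which should depend on the added UPA.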